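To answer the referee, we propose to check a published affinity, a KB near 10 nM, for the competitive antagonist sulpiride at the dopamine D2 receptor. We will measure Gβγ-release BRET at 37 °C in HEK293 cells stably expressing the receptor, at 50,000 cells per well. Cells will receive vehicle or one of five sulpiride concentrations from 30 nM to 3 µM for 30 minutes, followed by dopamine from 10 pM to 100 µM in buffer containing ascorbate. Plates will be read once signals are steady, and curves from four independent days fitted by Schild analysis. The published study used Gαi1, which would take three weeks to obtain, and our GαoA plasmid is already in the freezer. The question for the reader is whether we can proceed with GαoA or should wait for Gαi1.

Changing the Gα subunit can change dopamine's potency and maximal response, so the substitution would matter if the aim were to reproduce an EC50. Schild analysis instead compares dopamine concentrations giving equal responses with and without antagonist in the same system. Coupling efficiency and receptor reserve cancel, leaving the antagonist's affinity for the receptor.

That argument could weaken if the G protein substantially shifted the receptor between states that bind sulpiride differently. Sulpiride can act as an inverse agonist, but a sizeable affinity shift would require a large fraction of receptors to be active without dopamine, and nothing stated suggests that. Poor signal is also unlikely, since D2 couples efficiently to GαoA, one of its natural partners.

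The concentration range holds up as well. If the published value is right, the dose ratios will run from 4 to about 300. Assuming a typical dopamine EC50 near 10 nM, the most shifted curve would have its midpoint near 3 µM, comfortably below the 100 µM maximum. An affinity severalfold higher or lower would still give measurable shifts, so the experiment can disagree with the published figure as well as confirm it.

Incomplete equilibration could distort those shifts, but the 30 minute preincubation at 37 °C and reading at steady signal address it. Ascorbate limits dopamine oxidation, and five antagonist concentrations across four days allow the Schild slope to reveal a meaningful departure from simple competition.

None of these considerations gives a reason to spend three weeks waiting. Proceed with GαoA as planned, with high confidence that it provides a valid test of the published KB.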